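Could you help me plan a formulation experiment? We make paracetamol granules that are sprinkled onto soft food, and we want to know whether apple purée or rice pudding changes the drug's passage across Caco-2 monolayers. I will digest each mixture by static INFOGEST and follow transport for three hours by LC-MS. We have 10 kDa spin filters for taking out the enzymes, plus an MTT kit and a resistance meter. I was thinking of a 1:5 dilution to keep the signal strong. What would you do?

Buy 3 kDa filters and begin at 1:10. Taking out intact enzymes is not enough to protect the monolayer. Even at 1:10, material passing a 10 kDa membrane can open the barrier while the cells still look healthy by MTT, so you could report a food effect that is really a leak. The tighter membrane may hold back small bile micelles or active enzyme fragments, though that explanation is untested.

Start by digesting both mixtures, granules in water, and water alone. Centrifuge each finished digest at 4,500 × g for 10 minutes at 4°C. Spin the supernatant through the 3 kDa unit at 4,000 × g for 60 minutes at 4°C, then filter at 0.22 µm and freeze at −80°C. Assay paracetamol on both sides of the ultrafiltration step, so that unequal losses don't distort your comparison.

Next, run a three-hour pilot on washed monolayers, with each filtrate diluted 1:10 in serum-free, phenol red-free DMEM. This matters because labs do not all see the same behavior, and your formulation needs its own check. Take resistance (TEER) readings immediately before and after exposure. Keep some wells in medium alone, since washing can change the readings.

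Normalized TEER (%) = 100 × (treated after / treated before) / (control after / control before).

Accept a condition only when that figure and viability both reach 80% of control. A failing water digest implicates the digestive fluids. If water passes but a mixture fails, suspect the food or formulation, and use the granules-only digest to help separate them. In either case, dilute further and retest.

Try 1:5 only if you need the signal and each mixture passes at that strength, because some foods are tolerated and others are not. I would not rely on hard centrifugation or snap-freezing alone, as you should expect to need about fourfold more dilution.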